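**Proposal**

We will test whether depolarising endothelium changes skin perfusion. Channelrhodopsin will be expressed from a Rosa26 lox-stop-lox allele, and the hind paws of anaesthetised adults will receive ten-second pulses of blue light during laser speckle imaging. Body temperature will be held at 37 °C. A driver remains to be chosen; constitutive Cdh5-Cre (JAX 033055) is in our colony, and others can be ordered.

**Review**

Because light falls on the whole paw, all the selectivity must come from one marker. A marker is only known to be exclusive among the cells that someone examined, and overlooked cells can supply the result. In reprogramming cultures, for example, the oligodendrocyte marker O4 also appears on incompletely converted cells, flattering weak recipes.

The overlooked responders here could be sensory fibres, which release vasodilators. A rise in flow caused by stimulating them would be attributed to endothelial depolarisation.

Your resident Cdh5 strain recombines in nearly all dorsal root and nodose neurons, probably owing to short-lived embryonic expression, so their endings will probably carry the channel. Its sparing of sympathetic stellate neurons offers no protection. Please order Tie2-Cre (JAX 008863), which spares dorsal root ganglion neurons, although it also targets blood lineages. In several untreated adults per cross, check lumbar ganglia for channel in NeuN-positive cells, and confirm expression in paw vessels. Treat any response found only with Cdh5-Cre as implicating neurons.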